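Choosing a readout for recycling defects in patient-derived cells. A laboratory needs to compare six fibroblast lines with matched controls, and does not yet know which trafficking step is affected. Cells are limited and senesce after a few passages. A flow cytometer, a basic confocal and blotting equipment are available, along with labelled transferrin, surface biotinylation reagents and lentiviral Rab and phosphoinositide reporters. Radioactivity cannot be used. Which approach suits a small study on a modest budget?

Use a fluorescent transferrin pulse-chase read by flow cytometry, with a small confocal panel alongside. It needs few cells, measures both uptake and recycling, and avoids spending passages on transduction.

Serum-starve for 30 minutes, then load with about 10 to 25 µg/ml labelled transferrin at 37°C, taking a 5 minute sample for uptake and loading the rest for 30 to 60 minutes. Chill, remove surface ligand with a brief acid wash, and chase in warm medium with a hundredfold excess of unlabelled holotransferrin for 0, 5, 10, 20 and 40 minutes. One well of a 24-well or 12-well plate per point should give a few thousand events. Express the background-subtracted median as a fraction of time zero, and include binding on ice to measure surface receptor.

Low uptake relative to surface binding suggests an internalisation defect. Slow early loss suggests impaired sorting or fast recycling, while late retention points towards the recycling compartment. These phases overlap, so locate the transferrin on coverslips stained for EEA1 and Rab11, adding LAMP1 if you suspect misrouting. Image loaded cells even from lines with normal curves, because transferrin can leave at the usual rate when the central Rab11 compartment has dispersed.

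Freeze early-passage stocks first and pilot the assay on a control line. Run each patient line beside its control at matched passage and confluence on three separate days, treating the donor as the biological replicate. Far-red transferrin and an unstained sample for every line are especially useful, because ageing fibroblasts become autofluorescent. If cells are too scarce for flow, run the whole chase by imaging.

Normal transferrin kinetics also do not exclude a cargo-specific defect, such as one involving retromer or retriever. In that case, try antibody feeding for a relevant cargo such as β1 integrin, or surface biotinylation if you can spare the cells. Save the lentiviral reporters for live follow-up in one or two lines, since they can themselves alter trafficking. PI3P probes, for example, can scatter Rab11 by sequestering the lipid.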